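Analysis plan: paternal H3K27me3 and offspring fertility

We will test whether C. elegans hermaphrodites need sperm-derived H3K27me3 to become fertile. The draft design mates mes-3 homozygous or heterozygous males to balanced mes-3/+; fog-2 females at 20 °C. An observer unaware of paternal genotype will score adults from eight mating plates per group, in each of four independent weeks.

The draft's mothers are feminized by fog-2, whereas the sterility is reported to depend on maternal fem-2(ts) combined with mes-3/+. A null result would therefore be ambiguous, and our primary analysis will use a reference cross.

Both parents will come from mes-3(bn35)/hT2-GFP; fem-2(b245ts) stock held at 15 °C. L4s shifted to 24 °C will provide GFP-positive daughters, confirmed free of self-progeny. These will receive cool-reared GFP-negative sons of heterozygous mothers, or their heterozygous brothers. Mating and development will take place at 15 °C.

For each week and offspring genotype, we will subtract control sterility from sterility with unmarked sperm, then report the mean difference and its confidence interval. The assay passes if unmarked sperm leave most offspring sterile while controls remain largely fertile. We expect this in heterozygotes too.

Fertility in the parallel fog-2 cross will not count as evidence of dispensability or zygotic compensation. Since neither the background nor the temperature requirement is firmly established, we will then vary feminizing mutation and rearing temperature separately, with maternal temperature history unchanged. Every conclusion will specify maternal genotype and temperatures.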